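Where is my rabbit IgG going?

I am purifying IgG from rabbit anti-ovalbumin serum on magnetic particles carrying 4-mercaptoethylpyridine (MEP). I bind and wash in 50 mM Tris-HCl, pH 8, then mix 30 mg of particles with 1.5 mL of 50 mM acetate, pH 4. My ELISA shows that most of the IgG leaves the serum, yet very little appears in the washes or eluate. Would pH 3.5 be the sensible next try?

Best answer: Strengthen the acetate first. At your 20 mg/mL of particles, weak buffer can leave over four fifths of the antibody bound, and lowering the pH may not help. Mix for ten minutes in 0.5 M acetate, pH 4, and expect roughly three quarters to come off, with more contaminating protein. Keep the full 1.5 mL, because crowding the particles reduces release. Results differ between labs, so compare 0.05–1 M acetate on aliquots at your concentration and loading. Check them by ELISA and SDS-PAGE, and keep the weakest buffer that gives enough IgG.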